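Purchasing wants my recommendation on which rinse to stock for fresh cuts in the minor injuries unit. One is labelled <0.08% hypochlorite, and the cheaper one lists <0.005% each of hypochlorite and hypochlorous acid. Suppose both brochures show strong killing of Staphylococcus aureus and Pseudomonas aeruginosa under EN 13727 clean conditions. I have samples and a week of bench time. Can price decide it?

I can't call them equivalent. That low-albumin test exaggerates killing by several log10 compared with equally diluted acute exudate, where the cheaper rinse is inactive and the stronger still works, more slowly. Retesting with albumin plus erythrocytes would shortchange the stronger one, however exudate-like the protein total.

To approximate exudate, I'll suspend the bacteria in peptone broth and add albumin, finishing at 2 g/L peptone and 0.3 g/L albumin once the rinse is in. Counts from samples neutralized at 1, 5 and 15 minutes will drive my recommendation.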